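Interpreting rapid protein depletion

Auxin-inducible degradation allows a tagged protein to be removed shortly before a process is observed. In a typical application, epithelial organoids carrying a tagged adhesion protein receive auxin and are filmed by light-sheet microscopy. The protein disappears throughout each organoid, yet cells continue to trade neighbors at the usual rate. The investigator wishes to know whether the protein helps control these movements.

Exchange rates arise from contests between adjoining junctions. Degrading an adhesion protein in every cell can weaken all contestants together and leave the outcomes unchanged. Before declaring it dispensable, build mixed organoids from marked degradable cells and nondegradable cells, then add auxin. Classify each exchange by whether depleted cells are parting, meeting or bordering the group, and by how many occupy each position. Calculate failures divided by attempts separately for each class, since pooling dilutes local effects. Excess failure over both undepleted and fully depleted groups suggests sensitivity to differences between neighbors, although it does not establish that such differences normally drive movement.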